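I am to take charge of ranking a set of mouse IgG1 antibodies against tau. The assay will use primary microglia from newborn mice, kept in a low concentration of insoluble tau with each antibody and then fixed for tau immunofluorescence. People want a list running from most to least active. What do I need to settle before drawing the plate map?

Above all, I must make the score reward a fall in staining. I'll use 1 − (candidate ÷ matched isotype), based on tau spot area per viable cell and worked out separately for each preparation.

My instinct would be to favour bright cells, but they show only what has entered and not yet gone. In these cultures I should expect an active IgG1 to leave about a third to two-thirds of control staining. An antibody unable to engage Fcγ receptors can leave about twice control, so my instinct could turn the list upside down.

That rise and the receptor dependence are established for just one antibody, which is a good reason to make room for a direction check. I'll duplicate the complexes in wells given about 3 µg/ml anti-CD16/CD32, both 1.5 hours earlier and during exposure. Brighter blocked wells will confirm that favouring brightness misranks receptor-dependent activity.

Something that merely keeps tau out would score well too. I'll therefore head the column "net lowering of cellular tau staining" and sort it largest first.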